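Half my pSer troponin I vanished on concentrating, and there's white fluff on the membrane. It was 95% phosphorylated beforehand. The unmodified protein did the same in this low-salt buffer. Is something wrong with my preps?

Your preps are probably fine. Isolated troponin I is poorly soluble in low salt, and the unmodified protein precipitating too points to the buffer.

- Bring it to 0.3 to 0.5 M KCl before concentrating, with 1 to 2 mM DTT, testing an aliquot first.
- Spin in five-minute bursts and mix between them, since protein piles up at the membrane. Stop at the concentration you need.
- To rescue the fluff, dissolve it in fresh 6 M urea with 1 M KCl and DTT, then dialyse stepwise into high salt. The phosphoserine should survive.

Clarify what remains and remeasure its concentration. If your assay requires low salt, dilute just before use or reconstitute with troponin C, which greatly improves solubility.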